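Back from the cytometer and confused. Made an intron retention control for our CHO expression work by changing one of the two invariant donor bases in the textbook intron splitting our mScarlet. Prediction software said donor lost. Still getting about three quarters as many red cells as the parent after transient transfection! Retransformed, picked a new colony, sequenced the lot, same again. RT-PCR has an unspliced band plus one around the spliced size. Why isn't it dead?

My best bet is that it still splices. In a transfected reporter with consensus donor flanks, changing either "invariant" base can leave plenty of fluorescent cells, probably because the flanks still pair well enough with U1 snRNA. Expect to need two hits: both donor bases, or one plus a flank. Your recloning and sequencing make parent contamination unlikely.

Percent red also exaggerates the remaining activity. Transfected cells carry many plasmids, so even a small fraction of correct splicing can push most of them over the gate. Compare red intensity in your existing files, since the mutant may be far dimmer.

The possibilities, in order, are these:

1. The original junction is still used. This is especially likely if the last exon base is G and intron positions three to six read AAGT or GAGT, even if your change did not create a natural variant such as GC. The smaller band will have the exact parental junction. Change both invariant bases.

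2. A nearby cryptic donor has taken over. The product could look normal on a gel and still fluoresce if it stays in frame and the protein tolerates the small insertion or deletion. Destroy that donor too, using synonymous changes if it is in the exon.

3. The unspliced RNA makes fluorescent protein. This is mainly plausible if the intron is near the start of mScarlet, allowing downstream initiation, or is short and in frame without a stop. Add an in-frame stop for readthrough, or move the intron further into the coding sequence for downstream initiation.

The quickest way to decide is to gel purify the smaller band and Sanger sequence it alongside the parent's. Include DNase treatment and a no-RT control, because plasmid DNA gives the same band as retained intron.

For the rebuild, I would change both donor bases (GT to AC, for example), weaken the fifth intron position and confirm that retention introduces a stop. Tolerance may vary with the intron and cell type, so check it in your CHO cells: cotransfect a green marker and compare median red at matched green levels. If red persists, mutate the acceptor as well.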